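An overexpressed cadherin construct can stop the migration that you want to film, and removing its adhesive region does not guarantee a harmless reporter. In embryonic zebrafish cerebellum, granule cell progenitors that strongly express ectodomain-deleted, tail-bearing Cadherin-2, a dominant negative, stay polarized but fail to join migrating chains. Overexpressed full-length tagged Cadherin-2 is also reported to arrest these cells, though on little evidence. Overexpressing either form from injected mRNA severely deforms the hindbrain.

A doubly deleted version is tolerated. When Cadherin-2 lacks extracellular repeats EC2–EC4 and has a fluorescent protein in place of its cytoplasmic tail, bright cells depart and migrate with their neighbors, and its mRNA leaves the hindbrain normal. This reporter co-immunoprecipitates with overexpressed, tagged full-length Cadherin-2 in cultured-cell extracts and, on limited imaging evidence, colocalizes with it in embryos.

Classical cadherins bind other cells through the ectodomain and link to the cytoskeleton through the tail. Losing both connections is one possible explanation for the tolerance. However, the reporter and the dominant negative also have different ectodomain deletions, which could explain the contrast instead. Whether either of the reporter's deletions would suffice alone isn't established, so make them together.

Delete EC2 through EC4, replace the tail with mCherry and keep the rest of the protein. Heat-shock induction around migration onset is a workable way to express it.

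Whatever construct you use, express it mosaically at imaging levels and film bright cells beside non-expressing neighbors. Compare departure, chain formation and direction, with the dominant negative as a control for disruption. Normal speed and an elongated shape don't prove tolerance: granule cells that lose Cadherin-2 around migration onset keep both, yet wander individually. If bright cells stall or stray, first try the double deletion, or lower expression if you already use it, and repeat the comparison. Tolerance shouldn't be counted on with constitutive promoters, other cadherins or other cell types.

Separately, confirm colocalization and co-immunoprecipitation with differently tagged full-length cadherin, and counterstain membranes to identify surface clusters. The reporter is intended to pair sideways with the cell's own cadherin, but neither that pairing nor a match to the native distribution is established. If you need quantitative native localization, tagging the endogenous gene is the first thing to try.

The reporter is unsuitable for studying tail-dependent regulation. It reportedly fails to rescue Cadherin-2 mutants, so don't use it as a functional replacement.

When you must overexpress Cadherin-2 to film it in migrating neurons, start with both deletions, and interpret the signal only after bright cells have moved like their neighbors.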